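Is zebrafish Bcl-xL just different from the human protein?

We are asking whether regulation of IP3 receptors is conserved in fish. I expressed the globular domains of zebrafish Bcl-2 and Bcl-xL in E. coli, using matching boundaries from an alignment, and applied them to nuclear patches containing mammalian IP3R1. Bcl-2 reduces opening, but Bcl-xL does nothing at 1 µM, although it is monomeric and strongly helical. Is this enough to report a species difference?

Not yet, because you also removed the C-terminal membrane anchor. Human Bcl-xL can lose its effect on IP3R1 after that deletion, while purified Bcl-2 keeps working. Matching boundaries therefore do not guarantee matching function, and a helical spectrum only shows folding. The human evidence is modest and may not transfer to fish, so here is how to find out.

First, and most importantly, make full-length fish Bcl-xL, with human residues 1–233 as a reference. Give both an N-terminal His6 tag.

Second, verify their tails by intact mass or isoelectric focusing. Soluble bacterial material can lose its last residues, which an anti-His blot or routine gel will miss. Inclusion bodies or cell-free production with nanodiscs are alternatives if that happens.

Third, test function away from the channel. Mix dye-loaded liposomes with 100 nM Bax, 20 nM cBid and roughly 8–500 nM of each preparation. Express leakage as a fraction of leakage without Bcl-xL. Intact human protein should act in the tens of nanomolar. Try 5–10 µM before calling a shortened protein wholly inactive.

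Fourth, choose conditions where the channel is open about a quarter of the time. A sensible starting mixture is 1 µM IP3, 200 nM free Ca²⁺ and 5 mM ATP. Strong stimulation can mask inhibition. Include about 100 nM IP3 too, since whether Bcl-xL also sensitizes the receptor remains disputed.

Fifth, apply each full-length protein at 0.1, 0.3 and 1 µM. Interleave vehicle, your globular domain and purified anchorless Bcl-2 as a positive control.

Sixth, include full-length human K87D as a specificity control. It should barely affect gating, but it is less stable, so make sure it retains some liposome protection.

If the complete fish protein inhibits, your negative came from the construct. If it is intact and protects liposomes, yet fails where human protein succeeds, you have grounds to pursue a species difference.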